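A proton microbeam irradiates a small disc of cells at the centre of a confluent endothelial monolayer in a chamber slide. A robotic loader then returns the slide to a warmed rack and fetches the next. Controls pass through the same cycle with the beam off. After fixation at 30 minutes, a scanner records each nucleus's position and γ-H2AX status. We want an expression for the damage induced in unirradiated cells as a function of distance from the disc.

The loader moves the slide while signalling is under way, and that determines what the counts can tell us.

1. Define r as distance from the field edge. Locate that edge with radiosensitive film, using two thirds of maximum intensity, and confirm that a dose at the film's detection limit causes no response.

2. In each ring, calculate P(r) = 100 × positive nuclei / total nuclei. Verify the scanner's calls against foci at high magnification.

3. For a stationary slide, write P_still(r) = B_still(r) + S(r), where B is background and S is the undisturbed bystander excess.

4. Consider how S arises. If messengers only diffused from the disc, their reach would be about √(2Dt), for diffusion coefficient D and time t, and stirring might extend it. But cells appear to regenerate the signal through ATP, IP3 and calcium, using hemichannels and gap junctions. That distance does not bound such a relay.

5. Released messengers accumulate in the unstirred layer over the cells. Motion mixes them into the much larger bulk volume, probably costing the relay more than it gains in delivery. Thus P_moved(r) = B_moved(r) + S(r) − L(r), where the loss L is probably positive, even millimetres away.

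6. Beam-off slides measure only B. Subtracting the matched controls gives E_still = S and E_moved = S − L. The loss survives the subtraction.

7. To obtain S, therefore, leave slides warm and motionless on the beam stage, with medium unchanged, and fix them there. Treat their controls likewise.

8. To obtain L, run both routines with the same fixation time and calculate E_still − E_moved over a band specified in advance. Dividing each profile by its border value helps compare shapes, but hides any uniform loss, so retain the absolute values.

The expected sign of L rests on little evidence, and dilution remains an inference. Its size must be measured in these chambers. Until then, report E_moved as a probable underestimate of S.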